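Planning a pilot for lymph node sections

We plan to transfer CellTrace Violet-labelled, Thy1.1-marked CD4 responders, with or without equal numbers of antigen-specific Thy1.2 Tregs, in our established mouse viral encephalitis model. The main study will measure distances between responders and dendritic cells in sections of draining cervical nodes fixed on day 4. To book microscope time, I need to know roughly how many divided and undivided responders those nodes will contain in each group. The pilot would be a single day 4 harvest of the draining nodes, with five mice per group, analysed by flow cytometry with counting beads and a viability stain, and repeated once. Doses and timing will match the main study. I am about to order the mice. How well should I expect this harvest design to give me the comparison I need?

The number you need is how many responders are in the draining nodes on day 4, and your pilot samples those nodes on that day at the same doses. A single harvest cannot tell you whether Tregs alter division, survival, entry or departure for the brain. That would matter if you were explaining a difference between groups, but a cell that has left the node will be missing from your sections too.

The labelling also suits the job. Responders that divide enough to lose their CellTrace Violet remain identifiable by Thy1.1, which also keeps the transferred Tregs out of the divided gate. Beads give you absolute numbers, so unequal swelling of the nodes won't mislead you as percentages could. Undivided cells may be scarce and their counts noisy, but learning that they are scarce tells you which population will set your imaging time.

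The main gap between the two methods is that flow counts cells released into suspension, whereas sections retain them in place. Free lymphocytes come out readily, while responders gripping dendritic cells can be lost with debris or excluded as doublets, and Tregs could change that fraction. However, prolonged contacts are most prominent early in priming, and by day 4 I would expect much of the responding population to have divided and loosened its hold. Some undercounting is likely, but it would tend to make you book a little too much time. I would not expect it to upset a rough estimate.

Five mice per group, repeated once, should reveal a severalfold difference and give you a fair idea of the spread between animals and infections. It may miss a small difference, but that would hardly change a booking. Since the model is established, there is also little reason to spend mice on other days.

I am fairly confident that this design will give you the comparison at the precision you need. Go ahead and order the mice.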